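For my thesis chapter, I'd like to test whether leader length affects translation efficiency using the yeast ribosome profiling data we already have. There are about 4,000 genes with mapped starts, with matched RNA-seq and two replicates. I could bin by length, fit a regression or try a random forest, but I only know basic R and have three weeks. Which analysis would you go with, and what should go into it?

I'd use linear regression, with a plot of five length bins as the figure. A random forest would be harder to interpret.

1. Keep genes with at least 50 RNA-seq reads per replicate. Calculate log2 TE from normalized coding-region counts, check that the replicates agree, then average.
2. Fit `lm(log2TE ~ log2(leader_length))`, whose slope is the change per doubling of length.
3. Add log coding length, leader GC content and whether position -3 is A.
4. Add upstream AUG count last. If the length slope shrinks, uORFs may explain part of the association.

Report slopes with confidence intervals and variance explained, since 4,000 genes make tiny effects significant. Leave out mRNA abundance from these libraries, because it shares noise with TE. Finally, refit using only genes without upstream AUGs.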